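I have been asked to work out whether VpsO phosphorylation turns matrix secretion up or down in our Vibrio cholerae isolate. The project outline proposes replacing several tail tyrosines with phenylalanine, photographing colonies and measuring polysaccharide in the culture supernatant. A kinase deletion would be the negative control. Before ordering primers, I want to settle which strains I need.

Above all, I need to change phosphorylation while leaving the tyrosines in place. That means the parent, a Walker A lysine-to-alanine VpsO, a catalytic cysteine-to-serine version of the phosphatase VpsU, and a strain combining the dead kinase with loss of the phosphatase.

The outline could hand me a convincing wrong answer. There is a V. cholerae strain in which certain tail phenylalanines lower output and deleting VpsO nearly abolishes it, although the dead kinase raises it. Both proposed mutants would suggest activation where phosphorylation actually inhibits.

I'll immunoblot spotted dilutions for polysaccharide, since my photographs could miss an increase. I also need VpsO blots, because these mutations alter its abundance. For phosphotyrosine, the telling comparison is the phosphatase mutant against the double mutant. Even the parent may look blank, so a blank dead-kinase lane would prove little.

If losing the phosphatase raises phosphorylation and lowers output, and the dead kinase overrides that defect, I'll call phosphorylation inhibitory in our isolate. I am ordering primers for the catalytic mutations and phosphatase deletion first.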